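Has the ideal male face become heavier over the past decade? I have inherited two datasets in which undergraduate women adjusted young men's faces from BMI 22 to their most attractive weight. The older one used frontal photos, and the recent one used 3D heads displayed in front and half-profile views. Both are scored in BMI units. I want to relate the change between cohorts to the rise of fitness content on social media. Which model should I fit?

No model can separate cohort from display in those data. Moving from frontal photos to two-view 3D can by itself add around one and a half BMI units, which would look just like a cultural shift.

Have current students adjust both the original photos and the heads in randomized blocks. Compare old and new photo settings to estimate the cohort change, and average the current students' paired differences to estimate the display effect. Simply subtracting a standard offset is too uncertain, because its size has little independent support.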